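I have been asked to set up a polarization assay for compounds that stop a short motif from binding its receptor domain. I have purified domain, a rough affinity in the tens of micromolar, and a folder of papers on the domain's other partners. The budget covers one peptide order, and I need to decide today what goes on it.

The usual move is to put a dye on the motif itself, but a binder this weak would stay mostly free and give little signal. Extra protein would drain my stock and make inhibitors look weaker. The dye could also make the peptide insoluble, even if attached far from the binding residues.

My tracer only has to occupy the same site. I will search that folder for partners with shared key residues, interchangeable motifs, or sensitivity to the same interface mutations. I will order the tightest one likely to stay soluble with a dye, keeping its proven boundaries, and order my motif unlabeled. If no competitor exists, direct labeling remains my route.

After checking solubility, I will titrate domain to get the tracer's Kd. For half binding, total protein should equal that Kd plus half the tracer concentration. Then I will add my motif up to twenty times its expected inhibition constant. A sigmoidal drop toward free-tracer polarization validates the substitute and gives me a positive control.

I will fit affinities with the full competitive equilibrium and confirm hits by pull-down with the real partner, accepting that compounds selective for it may escape me.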